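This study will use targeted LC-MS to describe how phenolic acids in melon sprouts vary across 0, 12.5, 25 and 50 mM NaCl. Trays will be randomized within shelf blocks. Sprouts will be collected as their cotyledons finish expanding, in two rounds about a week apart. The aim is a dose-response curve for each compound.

Each tray's two collections will be extracted and injected separately. Early and late melon sprouts differ severalfold in phenolic acids, generally more than mild salt shifts them, and can respond differently to it. A pooled curve could simply track a growing proportion of late sprouts.

For each compound, we will fit:

concentration ~ dose × cohort + block + (1 | tray)

We accept the doubled injections, although this design's advantage over pooling has not been measured directly. We will present one curve per cohort, with its share and collection day at every dose.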